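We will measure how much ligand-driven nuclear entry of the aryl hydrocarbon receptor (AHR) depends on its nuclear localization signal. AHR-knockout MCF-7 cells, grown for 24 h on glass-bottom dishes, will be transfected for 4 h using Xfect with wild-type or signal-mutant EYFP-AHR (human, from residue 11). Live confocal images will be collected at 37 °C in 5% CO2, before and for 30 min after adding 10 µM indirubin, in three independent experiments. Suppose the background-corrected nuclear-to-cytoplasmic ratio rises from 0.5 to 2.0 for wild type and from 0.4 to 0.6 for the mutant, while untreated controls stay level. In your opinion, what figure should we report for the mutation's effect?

Let's start with what the microscope sees, which is EYFP fluorescence in each compartment. The ratio reflects the balance of import, export and retention, so we're measuring net nuclear accumulation. If the localization signal didn't matter at all, the mutant would rise about fourfold like wild type, from 0.4 to roughly 1.6. It reaches only 0.6.

Could the tag or overexpression produce that gap? Either could shift the receptor's distribution, for instance by outstripping the chaperones that hold it in the cytoplasm. But both constructs share the tag, truncation and host cells, and there is no native AHR to compete. Wild type starts mainly cytoplasmic and responds strongly, so retention and import both work. To explain the gap, an artefact would have to suppress most of the response in the mutant alone, which is unlikely in cells of comparable brightness.

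Could indirubin itself add or hide signal? It is coloured, but at 10 µM its absorption across a cell is negligible, and its fluorescence is weak beside EYFP. Uniform dimming or bleaching also cancels in the ratio, and the level untreated controls argue against drift caused by imaging.

So we can take the numbers as they stand. Wild type rises by 1.5 and the mutant by 0.2, meaning that the mutant retains 0.2/1.5, or about 13%, of the response. We should report that the mutation reduces the indirubin-induced rise in nuclear-to-cytoplasmic ratio by about 87% at 30 minutes, calculating this within each experiment to get its uncertainty. Alongside it, we give the raw ratios and the fourfold versus 1.5-fold changes. Normalizing each rise to its own baseline gives about 83%, with the same conclusion that most ligand-driven nuclear accumulation of this construct depends on the intact signal.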